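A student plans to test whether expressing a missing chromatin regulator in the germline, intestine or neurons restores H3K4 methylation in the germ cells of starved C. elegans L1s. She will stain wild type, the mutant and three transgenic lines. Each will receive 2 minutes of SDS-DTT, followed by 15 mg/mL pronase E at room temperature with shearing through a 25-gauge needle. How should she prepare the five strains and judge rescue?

She should pilot all five strains and end each digestion according to how the larvae look.

Question 1. How is that done, and why not reuse the wild-type time?

Answer. Every few minutes, starting before 7 and going on to about 30 if needed, she examines a 1–2 µL drop under a dissecting microscope. When fragments and dust-like single cells (at 100x) begin to multiply, she stops that tube with 900 µL of egg buffer or L15-FBS per 100 µL of pronase. Some strains seem to open much sooner than others, although this hasn't been measured systematically. A slow line stopped early could be mistaken for failed rescue. Watching gives stainable animals at little cost, without any demonstrated advantage over fixed timing.

Question 2. How will she know that the staining can be compared?

Answer. A control antibody must label internal cells in all five strains, and the cells she needs must be present. Heads and tails deserve a look because they lose cells now and then. She then divides background-subtracted germ cell signal by that of the nearest somatic nucleus, provided the transgenes leave that reference unchanged. Such ratios can distinguish genotypes. Their ability to offset digestion is uncertain, so she checks for a stable value across briefer and longer treatments of one strain.

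Question 3. What goes into the pilot, and what does it decide?

Answer. She digests duplicate pellets on two days, matching age, reagents, shearing and compacted volume (40 µL or less), and times fragmentation without knowing the strain. One additional, larger pellet tests the hunch that size speeds things up. If it does, she standardizes volume closely. For an essential line that fails repeatedly, an independently made equivalent is the first thing to try, though it might fail too. If times vary between strains or duplicates, she monitors every tube. If they coincide, she uses one time and spot-checks it.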